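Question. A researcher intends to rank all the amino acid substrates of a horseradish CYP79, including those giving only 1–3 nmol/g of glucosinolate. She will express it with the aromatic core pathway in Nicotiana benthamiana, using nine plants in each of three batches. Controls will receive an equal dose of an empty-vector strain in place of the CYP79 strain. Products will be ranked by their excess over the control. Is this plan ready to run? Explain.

Model answer. Unequal bacterial loads are a common flaw in such comparisons, but the empty-vector strain balances them here.

Ranking by excess requires additivity, meaning that the host makes the same amount whether or not the new activity is present. When an intervention depresses the host's share, its own effect is underestimated by up to the entire background. This is a bias, which replication cannot cure, and it falls only on products that have a background.

Here those are benzyl glucosinolate, at around 1 nmol/g, and sometimes 2-methylpropyl glucosinolate. Both backgrounds can disappear when a highly active CYP79 is expressed. The evidence is sparse, and competition is only a proposed cause. If this enzyme has that effect, a true benzyl yield of 2 nmol/g would score 1, and rank below a background-free product at 1.5. A true yield of 1 would drop off the list.

The plan therefore needs revising, because the empty-vector level is not a fixed blank. She should add active controls of different specificity, CYP79D2 for benzyl and CYP79A2 for 2-methylpropyl, with identical downstream genes and doses. Measured values should appear unsubtracted, beside all controls and detection limits. With candidate mean M and empty-vector mean B, each contribution lies between max(0, M − B) and M, before sampling error and provided that host production doesn't increase. A signal equal to B remains unresolved. She should rank substrates only after repeating with the aliphatic core pathway, since switching sets can change even a weak enzyme's main product.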